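This method is for locating a protein interaction by bimolecular fluorescence complementation (BiFC) in agroinfiltrated leaves when one partner is a very small membrane protein. Imaging only one fluorescent configuration can miss an entire organelle.

In Nicotiana benthamiana epidermis, this happens with P3a, a 5 kDa viral membrane protein, and its partner P17, both tagged C-terminally. With the 9 kDa cYFP fragment on P3a, the complex labels mitochondria and plastids. With the 18 kDa nYFP fragment there, it labels only plastids. The terminus matters too: the P3a homodimer is mitochondrial with N-terminal tags but associates with the endoplasmic reticulum with C-terminal tags.

P3a needs its C-terminal tail to reach mitochondria, and nYFP placed there probably obstructs targeting. Size alone is an unreliable guide, since P3a still reaches mitochondria carrying a larger, full-length fluorescent protein at that end.

Image both reciprocal pairings side by side and report each. Include a marker for each suspected organelle, and score cells without selecting for overlap. One workable setup is to mix the strains equally to a total OD600 of at most 0.3 and image live after three days.

Before excluding an organelle, tag the small protein at each terminus, both in BiFC and alone as a full-length fluorescent fusion. Treat a site seen in only one configuration as provisional, because these comparisons do not establish which pattern is native. One way to test a suspected targeting signal is to delete or mutate it while tagging the opposite end.

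Titrate the inoculum for full-length fusions. P17 fused to a full-length fluorescent protein aggregates at an OD600 of 0.6, labels plastids at 0.4–0.5 and loses that signal at 0.2 or below, so the lowest dose may hide a real location. These thresholds apply to that fusion only, but a short dilution series is a cheap precaution for BiFC too.

The fragment and terminus effects are established for transiently expressed P3a. For other small membrane proteins, compare the pairings anyway, and check for disagreement before investing in mutagenesis. One properly controlled configuration that fluoresces is reasonable when you only need to detect an interaction. When the question is where it occurs, default to both pairings and both termini.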